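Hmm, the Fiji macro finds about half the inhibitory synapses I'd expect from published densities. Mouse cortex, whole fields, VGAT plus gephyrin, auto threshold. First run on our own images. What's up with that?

My first suspect is the auto threshold. Global methods such as Otsu can be pulled upwards by bright clusters and drop the dim ones, and losses compound across channels: keeping 70% of each leaves only about half the pairs. Overlay each mask on the raw image in a few small crops. If visible puncta are missed, subtract background with a rolling ball of about 1 µm radius and try a local threshold or Find Maxima. If neighbours are merged, add a watershed.

Next, check the macro's size and pairing rules, which may assume somebody else's pixel size. Confirm the calibration and try a minimum area around 0.03 to 0.05 µm², with pixels of about 70 to 100 nm. VGAT and gephyrin sit side by side, so demanding substantial overlap discards real synapses. If both masks look right but pairs are scarce, allow a centre distance of up to roughly 0.4 to 0.5 µm.

The comparison itself could also be off. Published densities may come from EM, projections, single markers or neuropil alone, whereas your whole fields include cell bodies and vessels. Match the layer, age, units and optical thickness, and mask out those spaces. A twofold gap between methods is quite possible with nothing wrong.

Finally, the staining may be incomplete, since gephyrin is sensitive to fixation and antibodies often penetrate poorly. Plot counts against depth. If they fall away, image at a consistent depth a few micrometres below the surface. If gephyrin is weak throughout, try citrate retrieval or shorter post-fixation.

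The quickest way to separate these is to hand count three or four crops about 20 µm square. If you find twice as many as the macro, fix the detection or pairing. If you agree with it, look at the staining and the published method. Tune to your hand counts, then freeze the settings across groups. Rerunning with one channel rotated 90 degrees will show whether looser settings are merely adding chance pairs.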